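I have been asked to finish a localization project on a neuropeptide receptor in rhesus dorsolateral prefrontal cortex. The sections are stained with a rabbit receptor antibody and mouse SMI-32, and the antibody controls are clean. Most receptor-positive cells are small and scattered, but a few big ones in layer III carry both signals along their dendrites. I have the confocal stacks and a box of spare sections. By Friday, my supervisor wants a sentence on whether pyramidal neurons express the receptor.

My first impulse is to write "putatively pyramidal," but I haven't earned even that. SMI-32 also labels the dendrites of some large multipolar neurons that are probably interneurons. They are uncommon, yet if this receptor is confined to interneurons, they could be every double-labeled cell I have. Size hardly helps, since bigger cells stain more strongly with SMI-32 anyway. Nor do the controls, because the labeling would be real.

I'll start by surveying all the receptor-positive cells. If they are mostly multipolar and the obvious pyramids are blank, I should suspect that my big cells are interneurons too.

Then come the two checks that decide it. First, I'll follow each double-labeled dendrite through the stack to its soma. I need a pyramidal cell body with one dominant apical dendrite heading for the pia. Several similar radiating dendrites mean multipolar, and a process without a soma stays unclassified. Second, I'll stain spare sections from the same area for the receptor and neurogranin. Real pyramidal expression should show up again with that independent marker.

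I want the same receptor antibody and protocol for that run. If a host clash forces a swap, I must confirm that the big cells are still visible, or faint staining could pass for a lack of overlap.

I'll also try GAD67 and parvalbumin, ideally in the same cells as SMI-32. A blank GAD67 result won't settle anything, since some interneurons have no detectable GAD67 in the soma.

If shape and neurogranin both support it, I'll write "pyramidal." If both go against it, I'll write "multipolar neurons, probably interneurons," saving "GABAergic" for direct labeling. A split stays unresolved. The evidence behind this worry is qualitative and concerns a single receptor, so mine may really be in pyramidal cells. Unless the checks are done by Friday, my sentence will say "large SMI-32-positive neurons of undetermined type."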